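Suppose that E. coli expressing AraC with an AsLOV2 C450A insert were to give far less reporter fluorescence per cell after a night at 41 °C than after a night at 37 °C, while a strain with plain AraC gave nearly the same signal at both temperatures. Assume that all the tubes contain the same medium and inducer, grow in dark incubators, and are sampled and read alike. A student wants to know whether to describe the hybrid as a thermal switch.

The student should go ahead and describe it as thermal switching.

**1. When would low output from this hybrid need another interpretation?**

It would if the cultures had grown under prolonged illumination. Sixteen hours of continuous blue light near 6 W/m² turns the hybrid off in spite of C450A. With lit incubators, the student would need to test both strains under that lighting, next to duplicates in foil, before crediting temperature alone.

**2. Which fact settles the matter here?**

Every culture grew in darkness, so there was no long exposure to turn the hybrid off. Sampling was also the same throughout, which leaves temperature as the difference between the two sets. An extra illumination test would add nothing to this comparison.

**3. What does plain AraC contribute, and what should the report say?**

Its steady signal shows that the cells can still make fluorescent reporter at 41 °C and that AraC itself still works. The student should report that the insert makes AraC switch off on warming from 37 °C to 41 °C.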